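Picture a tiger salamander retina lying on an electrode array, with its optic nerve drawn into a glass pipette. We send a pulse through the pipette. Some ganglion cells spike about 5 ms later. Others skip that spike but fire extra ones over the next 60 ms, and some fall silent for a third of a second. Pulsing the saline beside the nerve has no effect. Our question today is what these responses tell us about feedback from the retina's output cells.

The decisive step is to record the same cells with and without a gap-junction blocker, 100 µM meclofenamic acid, and judge each phase separately. Expect the silence to vanish, which shows that the drug acted, and the extra firing to remain. Coupling alone is then unlikely to explain that firing.

Why weren't our first observations enough? The saline control shows that the nerve must be stimulated. A missing antidromic spike shows that we detected no impulse returning along that axon. Neither excludes a passing change in the cell's own excitability.

To make the comparison, choose cells firing above 1 Hz, so that you can see a decrease. Give 100 to 200 shocks in darkness, 1 to 1.5 seconds apart. Place bin edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each bin's rate with the 320 ms before the shock, bootstrapping trials and applying a Bonferroni correction. Inspect raw latencies before calling the first bin antidromic.

In a separate run, block inhibition with 100 µM picrotoxin and 1 µM strychnine. Suppression that yields to both treatments points to coupled inhibitory amacrine cells.

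Next, raise potassium to 13 mM, replacing sodium. If more cells are excited while the antidromic fraction holds steady, that hints at excitability. It is only a hint, because potassium also alters the network and which cells qualify.

If you add flicker, fit spike probability against the filtered stimulus at each delay, using a sigmoid with both bounds free. A higher floor indicates nonspecific firing, and a lower ceiling indicates reduced gain.

Remember that the case for intrinsic excitability is thin and indirect. The block may be partial, and excitatory synapses and efferent fibers remain candidates. Check specifically how your cells without antidromic spikes respond to the drug. None of this disputes coupling's role in natural correlated firing.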